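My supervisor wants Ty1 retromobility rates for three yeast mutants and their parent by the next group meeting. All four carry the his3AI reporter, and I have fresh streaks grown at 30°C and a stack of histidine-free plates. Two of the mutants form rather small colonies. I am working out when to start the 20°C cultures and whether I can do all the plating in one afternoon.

A single plating afternoon could pass off growth differences as mobility differences. The fast strains might reach stationary phase, where apparent rates can drop around sixfold, making the slow ones look hyperactive. Regrowing everything at 30°C would not help, since His+ frequency slips with successive doublings.

I will therefore take each strain from 5,000 cells/mL to the same mid-exponential density, about 10⁷ cells/mL if pilot curves agree, and plate immediately for His+ and viable counts. The bias may vary by background, so I will recheck important differences at another density.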